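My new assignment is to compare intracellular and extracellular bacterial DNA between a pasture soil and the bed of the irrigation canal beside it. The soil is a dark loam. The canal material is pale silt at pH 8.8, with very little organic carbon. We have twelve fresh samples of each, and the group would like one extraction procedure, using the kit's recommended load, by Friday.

Alkaline, organic-poor silt is the sort of material I should hesitate to put in a bead tube. At ordinary loads it can lose me more intracellular DNA than its attached cells add, perhaps through adsorption or shielding. Loam may benefit from keeping its solids, so one procedure may not suit both.

For the silt, I'll start with gentle phosphate washes, settle the grains at 500×g for 10 minutes, and spin the pooled liquid at 10,000×g for 30 minutes, both at 4 °C. Only that cell pellet gets beaten, while the liquid supplies extracellular DNA. For the loam, I'll start by lysing solids and cells together.

The sediment evidence is slim and experience differs between labs, so a pilot must decide. Replicates of each material get about 10^7 copies each of distinguishable gram-positive cells, gram-negative cells and free DNA. After 15 minutes, I'll process them with identical buffers and compare pellet, solids and their combination by digital PCR. Wherever combining lowers recovery below the pellet's, I'll omit the solids or extract them separately. Fresh spikes probably detach easily, so I'll compare native 16S yields and profiles too.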